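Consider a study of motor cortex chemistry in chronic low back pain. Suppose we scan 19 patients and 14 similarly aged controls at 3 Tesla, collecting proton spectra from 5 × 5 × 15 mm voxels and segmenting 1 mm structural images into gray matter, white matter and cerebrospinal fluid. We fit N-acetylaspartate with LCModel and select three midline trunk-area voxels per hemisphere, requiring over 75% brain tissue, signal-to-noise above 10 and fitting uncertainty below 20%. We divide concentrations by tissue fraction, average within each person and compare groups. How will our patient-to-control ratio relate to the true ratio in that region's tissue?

N-acetylaspartate comes from brain tissue and is essentially absent from cerebrospinal fluid. Midline voxels border the interhemispheric fissure, so extra fluid in patients could lower their raw values. Dividing by tissue fraction removes this dilution, however, and the 75% threshold keeps the correction below about 1.33. Even a systematic segmentation error of two percentage points between groups would shift the ratio by only 2 to 3%.

The correction does not distinguish gray from white matter. If their concentrations differ by roughly 20%, a five-point group difference in gray matter share would produce only about 1% bias, and the segmentation allows this to be checked.

Quality thresholds could also exclude low values preferentially and shrink a real deficit. That would require many voxels to lie near the cutoffs, whereas N-acetylaspartate is the strongest metabolite peak and normally fits with uncertainty well below 20% at 3 Tesla.

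The measured patient-to-control ratio should therefore closely match the true tissue ratio in the sampled region, with systematic error of roughly a few percent at most, plus ordinary sampling variation. Calibration and relaxation factors shared by the groups cancel in the ratio.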